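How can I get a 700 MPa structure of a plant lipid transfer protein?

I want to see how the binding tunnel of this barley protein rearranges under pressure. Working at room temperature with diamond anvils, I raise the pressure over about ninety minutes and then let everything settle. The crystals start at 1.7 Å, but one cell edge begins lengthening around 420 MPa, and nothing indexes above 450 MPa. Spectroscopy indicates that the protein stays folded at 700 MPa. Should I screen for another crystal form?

Best answer: First try leaving a fresh crystal overnight at about 300 MPa before you go any higher. The lengthening edge suggests a conformational transition. The likely trouble is that the lattice switches cooperatively only slowly, so an uninterrupted ramp creates a patchwork of conformers. By the time you let things settle, order is already gone. Your apparent limit could be half of what the crystals can tolerate.

1. Make sure the crystals are stable in your pressure medium, and collect an ambient reference in it. Additives such as concentrated PEG can bind and order loops by themselves.
2. Locate the failure pressure by following resolution and cell volume in a crystal you can spare. You already have 450 MPa. Do not substitute a value from solution, because packing shifts the equilibrium.
3. Bring a new crystal to roughly two-thirds of that value, checking that volume is still falling linearly there.
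4. Leave it for 12–16 hours. This is the essential step, so book your beamtime around it. Weaker spots at this stage are no reason to unload it.
5. Measure the pressure again and go up to 700 MPa. Increments of 50 MPa every 5–10 minutes are sensible, though untested.
6. Collect when pressure and cell dimensions stop drifting.
7. Plot volume against pressure and look for a break, which may even be an expansion. Compare coordinates and B-factors on either side of it.

The support for this comes from a single protein in one crystal form. The shortest useful wait and the best holding pressure are unknown, as is whether a very slow ramp or a wait above the transition could do the same job. If your first attempt fails, try another crystal with a longer wait or a different holding pressure. If the new conformer simply cannot fit your lattice, waiting is unlikely to help, and screening becomes worthwhile.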